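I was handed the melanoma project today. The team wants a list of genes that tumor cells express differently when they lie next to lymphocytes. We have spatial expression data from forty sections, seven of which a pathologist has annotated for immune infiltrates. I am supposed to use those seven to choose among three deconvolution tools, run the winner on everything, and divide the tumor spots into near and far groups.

Before choosing anything, I need a blinded second reading of the places where the tools see lymphocytes and the pathologist drew nothing. Whole infiltrates can be left out of annotations. Taking blank tissue as negative could make me select a tool that misses them too. Their neighbors would then land in my far group and blur the gene comparison.

I'll gather unmarked spots above each slide's upper quartile plus 1.5 interquartile ranges, from all three tools. I'll mix in the same number of random other spots and a set of annotated ones. Another pathologist gets only shuffled, spot-sized crops to grade from 1 to 3, and I'm fixing 3 as positive now.

If my candidates beat the random spots on a one-sided rank-sum test and look like the annotated ones, the outlines are probably incomplete. I'll then rank the tools with labels untouched, with reviewed spots corrected, and with disputed spots dropped. Should the winner change, the choice stays open, and I'll build the gene list under each contender to see which genes hold up.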